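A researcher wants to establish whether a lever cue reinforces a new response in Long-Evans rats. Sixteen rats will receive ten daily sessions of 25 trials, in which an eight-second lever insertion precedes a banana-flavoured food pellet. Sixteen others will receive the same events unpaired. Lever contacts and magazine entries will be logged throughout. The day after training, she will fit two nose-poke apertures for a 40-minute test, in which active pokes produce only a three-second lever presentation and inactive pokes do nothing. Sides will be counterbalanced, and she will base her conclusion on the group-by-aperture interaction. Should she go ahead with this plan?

A test of conditioned reinforcement needs a response that has never earned food, a cue that can be delivered promptly after it, and a way to separate learned value from the cue's intrinsic appeal. The apertures appear only after training and no pellets are delivered at test, so the response is new. A retractable lever is audible and visible as soon as it moves, so three seconds should be enough for rats to recognise a cue that previously lasted eight.

The strongest alternative explanation is that rats will work for movement and noise alone. The unpaired group has had the same exposure and earns the same event, however, so that attraction should appear in both groups. General arousal, or poking that generalises from the food magazine, should affect both apertures, while counterbalancing handles side preferences. The interaction therefore asks the right question. An explicitly unpaired lever could become mildly inhibitory and widen the difference, but the aperture means underlying the interaction will show whether paired rats actually prefer the active side.

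Individual variation poses some risk to sensitivity. Rats that approach the lever during training will probably work harder for it than those that approach the magazine, and the mixture in this cohort cannot be known beforehand. That would tend to dilute a real effect, and the logged contacts and entries already allow a weak result to be understood. Sixteen rats per group is reasonable, and 250 pairings should establish the association. Responding may fade over 40 minutes without food, but that is unlikely to erase the difference accumulated earlier.

She should go ahead as planned. An interaction in which paired rats favour the active aperture more than unpaired rats do would support the conclusion that pairing with food made the lever a reinforcer for a new response.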